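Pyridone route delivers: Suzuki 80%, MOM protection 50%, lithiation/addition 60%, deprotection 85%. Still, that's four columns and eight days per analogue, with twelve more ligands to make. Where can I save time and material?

Drop the MOM step by starting from the corresponding halo-2-methoxypyridine. If the other yields hold, you go from 20% to about 41% overall with one column fewer.

- Test one analogue through to the end first, because methoxy directs lithiation more weakly and needs harsher cleavage (try TMSCl/NaI in acetonitrile). If your alcohol won't survive, keep MOM and try DIPEA in DMF to reduce the likely N-alkylation. With chloromethyl ethers, less polar solvents and even silver carbonate can favour nitrogen. This varies with the ring, so check the crude ratio by NMR.
- Diversify late. If only the electrophile changes, make one large batch of protected intermediate, leaving two steps per ligand. If the aryl changes, try coupling after the addition, using a chloride that tolerates lithiation.
- Deprotect the crude adducts, then triturate or crystallise the pyridones.

Once that works, run the rest in parallel batches of three or four.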